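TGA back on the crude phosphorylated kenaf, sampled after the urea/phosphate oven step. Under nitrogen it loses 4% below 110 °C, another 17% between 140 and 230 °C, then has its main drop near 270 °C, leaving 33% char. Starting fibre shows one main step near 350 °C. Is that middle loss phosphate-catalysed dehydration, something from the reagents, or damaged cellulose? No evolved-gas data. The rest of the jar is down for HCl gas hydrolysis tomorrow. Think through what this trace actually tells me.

The middle loss is most likely leftover reagent, chiefly urea and its breakdown products, so don't gas the jar as it is. Undercured, unwashed material can blacken almost instantly and irreversibly in HCl gas, even if it looks dry and pale.

The first 4% is moisture. Urea decomposition speeds up above its 133 °C melting point, which fits the next step, and ammonium phosphate also loses ammonia and water there. Some cellulose dehydration may overlap, so 17% isn't a urea assay. The main drop moving from 350 to 270 °C with high char is typical of phosphate catalysis and needn't mean damage. It doesn't prove grafting either, because free phosphate does the same.

Wash a sample with warm deionised water until the conductivity is low and steady, dry thinly overnight at 50 to 60 °C, and repeat the TGA. If the middle step largely disappears, it was soluble residue. A small remainder is expected from bound ammonium phosphate groups. If it stays large, check by FTIR for urea products and rewash if they are present. Otherwise, early dehydration becomes more likely. A main drop returning towards 350 °C would suggest that little phosphate was bound.

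Meanwhile, bake the rest in a vented oven until its mass levels off. A full cure takes roughly two to three days at 105 °C. Washing it all is quicker and should also prevent blackening, but rules out further grafting.

Either way, expose about 0.2 g first, admitting the gas slowly, and proceed if it darkens only slightly. If it isn't ready in time, postpone the run.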